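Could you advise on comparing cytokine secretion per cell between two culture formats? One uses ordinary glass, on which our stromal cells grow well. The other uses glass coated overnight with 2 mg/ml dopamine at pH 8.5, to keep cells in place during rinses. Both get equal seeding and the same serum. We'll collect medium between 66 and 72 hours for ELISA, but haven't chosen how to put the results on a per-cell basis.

Your denominator has to describe two populations after three days on different surfaces. Equal starting numbers stay equal only if both attachment and multiplication match, and improving one doesn't guarantee the other. A count made early can therefore rank the groups in the opposite order from a count made late.

If the coated glass ends up with fewer cells, dividing by the number seeded will understate their secretion. Dividing by a first-day count could be worse, and you might report suppression of a cytokine whose output per cell never changed.

That is a real possibility with polydopamine. Where cells already grow well, contact with a substantial coating can increase attachment but slow proliferation. Total viability signal is higher for around 12 hours and lower over 24–72 hours, although each cell's metabolic activity is similar. Nobody knows why, and findings vary among laboratories, so check your own cultures.

Pilot both surfaces at 6, 24, 48 and 72 hours, pairing CCK-8 with DNA content. In the experiment itself, lyse each culture immediately after collecting its medium, convert DNA to cell number using standards from the same cells, and divide that culture's cytokine amount by its own count.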